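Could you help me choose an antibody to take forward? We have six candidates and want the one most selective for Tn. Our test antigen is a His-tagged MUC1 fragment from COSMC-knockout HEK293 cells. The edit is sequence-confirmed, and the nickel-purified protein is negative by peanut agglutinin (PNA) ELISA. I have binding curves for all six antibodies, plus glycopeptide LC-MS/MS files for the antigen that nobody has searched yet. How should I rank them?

Establish what the antigen carries before treating binding as evidence of Tn recognition. COSMC is a chaperone, so your cells retain the gene for the core 1 synthase, C1GALT1. A little core 1 (Gal-GalNAc) can persist, detectable by MS despite a negative PNA ELISA, and it could contribute to binding.

Search the files with both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) variable on serine and threonine. Allow mixed forms and enough modifications to occupy every site. A Tn-only search cannot return the peptides you need to know about.

Support each core 1 hit with a precursor 162.0528 Da above its all-Tn counterpart and the m/z 366.140 oxonium ion, then localize it by electron-transfer fragmentation. Laboratories differ on whether this residual glycan appears, so let your own batch decide.

If it is present, treat any ranking as provisional. For an antigen that must lack core 1, express the fragment in C1GALT1-knockout cells and verify it by MS. Then rank the antibodies by their preference for that antigen over unglycosylated and core 1-bearing controls.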